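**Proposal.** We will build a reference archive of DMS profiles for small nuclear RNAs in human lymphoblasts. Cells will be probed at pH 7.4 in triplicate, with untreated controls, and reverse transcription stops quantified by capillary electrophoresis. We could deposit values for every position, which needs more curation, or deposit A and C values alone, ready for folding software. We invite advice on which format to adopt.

**Review.** The second format filters observations by what the sequence says should react. For molecules made in cells, the sequence is an incomplete chemical description, and such a filter can remove the very signals that reveal what it omits.

These RNAs carry pseudouridines, which are listed as U but may respond more strongly to DMS. An A/C archive would permanently lose that information. An unannotated full archive, though, might tempt users to read each U peak as strange folding.

I favour depositing every position, with a separate track for U and G stops that exceed the controls across replicates. Enter G and U as missing only in the folding input. Label reactive uridines as possible pseudouridines, name local environment as the alternative, and compare them with known modification sites. Because the association has narrow support and other groups' results are mixed, please check it by CMCT mapping of RNA unexposed to DMS, including alkaline reversal and a no-CMCT control. Upgrade a label to probable pseudouridine when both assays are positive.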